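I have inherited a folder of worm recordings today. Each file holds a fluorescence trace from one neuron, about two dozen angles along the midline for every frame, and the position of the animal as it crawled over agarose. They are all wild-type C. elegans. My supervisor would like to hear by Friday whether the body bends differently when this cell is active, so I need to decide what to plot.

I should plot undulation and turning amplitudes separately, aligned to calcium peaks during forward crawling. My instinct was to total the absolute angles, but a worm that trades turning for stronger undulation could keep that number steady. Would signed means or phase tests rescue me? They would only if the change had a consistent side or phase.

So I need a basis. I'll pool runs and turns, run PCA, and take the first two components, the eigenworms. Multiplying each by its dot product with a frame's angles, then adding the two, rebuilds the undulation. Everything left after subtracting that from the posture is turning. Each mode's amplitude is its summed absolute angles.

Reversals and pauses can bring their own calcium signals, so I'll set them aside, then compare two-second windows before and around each peak.

Can I trust the split? The undulation should travel along the body, and turning should follow path curvature rather than tracking glitches. The neural precedent is a single neuron, so I'll want consistency between worms, a time-shifted comparison and calcium-insensitive control recordings.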